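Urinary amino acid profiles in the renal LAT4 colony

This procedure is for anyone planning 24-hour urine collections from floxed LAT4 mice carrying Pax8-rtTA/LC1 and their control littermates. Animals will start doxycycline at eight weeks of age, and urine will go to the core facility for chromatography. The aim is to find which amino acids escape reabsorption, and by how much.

The customary approach is to collect urine at two weeks, once qPCR shows deletion. However, cortex then retains around two thirds of its LAT4 protein, so urinary losses may be understated.

1. Supply all mice with 2 mg/mL doxycycline in 2% sucrose for ten days, renewing bottles every two to three days. Treating controls equalizes drug exposure.
2. Repeat dosing on days 28–30 and schedule collections for five weeks after induction began. Keep both measures, as their individual effects have not been separated.
3. Assay mRNA and membrane protein in cortex from a few mice per genotype. Including medulla, which clears earlier, would overstate cortical depletion.
4. Calculate protein loss as 1 − knockout/control, using β-actin-normalized bands. Proceed if both assays show about 90% loss. Retest in two to three weeks if only mRNA does, and check recombination and reinduce if neither does.
5. Feed isocaloric 18% or 40% casein diets for at least a week before collection, since ordinary feeding may reveal little except roughly tripled methionine.
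6. Request the complete panel, because amino acids that LAT4 does not transport also increase.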